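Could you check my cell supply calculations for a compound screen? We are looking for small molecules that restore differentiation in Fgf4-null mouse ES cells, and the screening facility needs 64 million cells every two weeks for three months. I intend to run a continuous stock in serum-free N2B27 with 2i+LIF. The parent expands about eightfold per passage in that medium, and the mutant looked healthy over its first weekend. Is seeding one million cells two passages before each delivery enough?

Your arithmetic works only if the mutant keeps the parental growth rate, and it may not. Fgf4-null cells can proliferate severely more slowly during prolonged serum-free culture in 2i+LIF. Having MEK inhibited already does not protect against this, and a healthy weekend says little about three months.

1. Change the stock medium now, as this matters most. Grow the mutant on fibronectin in N2B27 with 10% fetal bovine serum, 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. Freeze backup vials early.

2. Move each delivery batch into serum-free 2i+LIF at least one day before the assay starts. Serum supplies signals that could confuse a differentiation screen. Keep the withdrawal time constant, and give parental control cells the same serum history.

3. Measure the mutant's fold expansion, F, by dividing the harvest by the number seeded. Its doubling time over an interval t is t × ln(2)/ln(F). Serum may not restore the full parental rate, so split no more thinly than 1:F.

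4. Seed at least N/F^k cells to obtain N cells in k passages, using recent counts. If F were four, your 64 million would require four million at the start, plus a margin. Your proposed seeding would supply only a quarter of the order.

5. Plot cumulative population doublings for both lines throughout the campaign. The warning rests on one laboratory's experience in one genetic background, so its size and timing in your cells are unknown. If growth falls, compare sister flasks with and without serum, ideally in independent clones.

If the facility requires serum-free expansion, keep that period short and start each batch from a stock held in serum. Allow for gentler splits, longer intervals and much lower yields. Do not rely on recombinant FGF4 instead until you have tested whether it restores growth under MEK inhibition.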